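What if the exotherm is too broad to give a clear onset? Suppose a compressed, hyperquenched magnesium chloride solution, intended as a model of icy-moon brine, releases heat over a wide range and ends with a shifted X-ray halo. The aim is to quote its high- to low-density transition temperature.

Question the assignment first. Apparent relaxation mimics this transition in hyperquenched 5.8 mol % LiCl. That isn't established for other salts, and labs obtain differing results, so check several concentrations against water.

Pressure-anneal each (175 K at 1.9 GPa, down to 0.15 GPa at 140 K, quench to 77 K). On first heating at 30 K/min, seek a separate glass transition like water's near 120 K. A large rescan step settles nothing.

Where that transition disappears and diffraction during warming shows drift, report probable relaxation. Where both states have distinct glass transitions, quote your temperature.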